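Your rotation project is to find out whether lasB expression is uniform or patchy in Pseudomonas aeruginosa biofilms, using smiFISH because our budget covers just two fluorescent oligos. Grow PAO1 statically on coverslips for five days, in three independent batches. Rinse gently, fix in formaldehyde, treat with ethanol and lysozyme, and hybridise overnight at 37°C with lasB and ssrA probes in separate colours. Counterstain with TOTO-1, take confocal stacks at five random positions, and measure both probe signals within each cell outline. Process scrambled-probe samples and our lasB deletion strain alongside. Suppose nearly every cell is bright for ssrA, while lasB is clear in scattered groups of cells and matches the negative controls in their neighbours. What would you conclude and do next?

My first instinct is to call lasB patchy, because the dark neighbours are bright for ssrA. That does argue against failed permeabilisation or poor probe penetration, and adjacent cells at the same depth should suffer similar optical losses. The deletion strain and scrambled probes make it unlikely that the positive groups are autofluorescence or sticky matrix. So I believe that detectable lasB transcript is unevenly distributed.

But ssrA is an odd stand-in for a messenger. Its product, tmRNA, is abundant, folded and very stable, whereas most mRNAs disappear within minutes. After five static days, many cells could be starved, dormant or recently dead, still holding tmRNA while containing almost no mRNA. TOTO-1 will not distinguish them, since it stains everything once the cells are fixed and permeabilised. Partial RNA loss during processing could also erase a scarce target while leaving an abundant one bright.

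My scattered groups might therefore be the only cells transcribing much of anything, rather than a subpopulation specialising in elastase. I cannot tell which is likelier, and more batches or fields would reproduce the pattern either way. I need a reference that would fade under the same circumstances as lasB. Fortunately, smiFISH lets me change targets with unlabelled primary probes and reuse the fluorescent oligo.

For now I will report patchy lasB transcript without claiming specific regulation. I will then repeat the experiment with ssrA replaced by a housekeeping mRNA such as rpoD, using the same readout sequence and a similar number of probes as for lasB. If lasB-negative cells contain as much rpoD as their positive neighbours, the patchiness is probably specific to lasB. If both vanish together, I am more likely mapping which cells still contain mRNA.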